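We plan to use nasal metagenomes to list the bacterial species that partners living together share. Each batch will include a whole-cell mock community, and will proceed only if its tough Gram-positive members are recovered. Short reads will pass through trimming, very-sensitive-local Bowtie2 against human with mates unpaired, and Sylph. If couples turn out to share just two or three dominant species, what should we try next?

Poor lysis is the usual suspect, but your mock community requirement covers that.

I would look at the fact that your result requires two detections, both made after an aggressive cleanup. Faint signals are the likeliest to disappear in any cleanup, and a match is lost if either of its halves goes.

A scarce species need only slip below Sylph's limit in one partner to look unshared, so you might conclude that couples share only their commonest bacteria. Conversely, leftover human reads might create the same false species in both partners under a gentler filter. How much each possibility contributes is unknown.

Try varying the host filter first. The one you have chosen can shrink nasal species lists by roughly two-thirds while barely disturbing overall composition. Save the inputs securely, and prepare a default end-to-end version alongside the sensitive one, both against T2T-CHM13 with only complete pairs kept. Count species per person and per couple in each. For shared species that vanish, align the rejected reads to both that bacterium and the human genome. Full-length hits spread along the bacterial genome favour a real resident, and better human hits favour an artefact. Report sharing under both settings.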